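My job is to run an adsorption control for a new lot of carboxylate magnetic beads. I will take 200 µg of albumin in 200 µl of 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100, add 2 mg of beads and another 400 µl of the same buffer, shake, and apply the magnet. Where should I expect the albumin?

I would be predicting from solubility and like charges, which is risky whenever a procedure pushes protein out of the state in which those rules hold. This mixture resembles SP3 cleanup, where they mislead: over 90% of albumin is captured from this very buffer with no pH adjustment, probably because ethanol aggregates the denatured protein onto the beads.

That requires the organic solvent, though, and my 400 µl addition is just more buffer. The albumin remains in water, surrounded by detergent, beside a negative surface, with nothing to force it out of solution. I expect nearly all of it in the supernatant, and will run the control as written, comparing that liquid with the input.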